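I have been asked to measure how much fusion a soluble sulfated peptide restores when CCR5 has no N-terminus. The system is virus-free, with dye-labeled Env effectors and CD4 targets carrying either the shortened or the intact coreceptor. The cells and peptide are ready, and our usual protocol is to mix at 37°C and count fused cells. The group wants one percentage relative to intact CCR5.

Peptide binds quickly in these assays, but engagement of truncated CCR5 appears to take hours and to require bound peptide. At 37°C, Env probably inactivates first, so our usual protocol could read severalfold low.

I therefore need a fusion-arrested hold with peptide present from the first minute. Adding it near the end would waste the wait. I will mix the cells with 200 μM peptide, hold for two hours at the warmest temperature that prevents fusion, then give them two hours at 37°C without washing. I must find that temperature for each receptor, expecting about 27°C for truncated CCR5 with peptide and 18°C for intact CCR5. The truncated form engages poorly at 18°C.

With F = fused / (fused + unfused targets touching an effector), rescue is 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact).

Saturating gp41 inhibitor added just before warming should leave essentially no dye mixing. Because the timing evidence rests on one Env, I will include direct-coculture and late-peptide wells and vary the hold length. I will report coreceptor densities and call the result rescue capacity under favorable conditions.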